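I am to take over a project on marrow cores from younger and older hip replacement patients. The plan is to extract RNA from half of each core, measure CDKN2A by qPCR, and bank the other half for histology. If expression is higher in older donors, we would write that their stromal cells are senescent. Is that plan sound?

My lysate will mix stroma, fat, bone and blood cells, and qPCR cannot tell me which made the transcript. In repeatedly injured, fatty mouse marrow, p16 signal can sit mainly in adipocytes. I can't assume that of aging human marrow, but I can check cheaply. I'll stain the banked halves for p16, perilipin and LepR, then compare age groups for adipocytes and stroma separately. Unless p16 rises in perilipin-negative, LepR-positive cells, backed by an arrest or DNA damage marker, I'll leave stromal senescence out of our conclusions.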